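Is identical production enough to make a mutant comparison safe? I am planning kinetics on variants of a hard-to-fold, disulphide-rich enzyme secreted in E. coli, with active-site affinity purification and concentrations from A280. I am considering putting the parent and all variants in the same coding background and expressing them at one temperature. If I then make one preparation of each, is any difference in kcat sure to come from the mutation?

No. Matching removes a confound, but it does not establish what a mutation does.

It is still the right default. Without it, you may credit a mutation with a difference that arose in production. Preparations of bovine enterokinase light chain made with different codons or at different temperatures can differ severalfold in apparent kcat despite affinity purification. That might reflect different active fractions, or batch variation magnified by poor fits, and you shouldn't assume the same size for your enzyme.

However, even a matched variant-to-parent ratio can reverse under another condition, and single preparations tell you nothing about batch scatter.

Go ahead with your design, keeping host, induction and purification constant too. For each variant that matters, prepare it and the parent independently at least twice, and judge their difference against the spread between preparations. Compare kcat/Km as well. If you have a titrant, divide Vmax by titrated active sites, which corrects for inactive protein but not for Km shifts or poor fits. Then repeat the pair at a second expression temperature, and credit the mutation only if the difference holds.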